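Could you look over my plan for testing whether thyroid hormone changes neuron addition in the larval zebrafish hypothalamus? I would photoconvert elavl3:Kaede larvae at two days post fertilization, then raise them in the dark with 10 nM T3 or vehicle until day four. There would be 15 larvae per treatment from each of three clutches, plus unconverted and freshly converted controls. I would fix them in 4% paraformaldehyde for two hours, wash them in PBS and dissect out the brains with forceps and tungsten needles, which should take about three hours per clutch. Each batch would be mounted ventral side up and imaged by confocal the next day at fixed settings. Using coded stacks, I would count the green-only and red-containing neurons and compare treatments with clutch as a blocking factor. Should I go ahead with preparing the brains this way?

Your readout depends on a neuron that appeared after day two staying free of red Kaede until you image it. Raising the larvae in the dark protects that distinction, but the plan then puts them under a dissecting lamp for a session lasting about three hours. Kaede can still photoconvert after paraformaldehyde fixation, and the violet part of white illumination or daylight can drive the reaction. Because you classify any cell containing red as old, even partial conversion could move new neurons into the wrong group.

How much would happen depends on your lamp, so I can't say the loss would be large. However, the hypothalamus lies at the ventral surface you are exposing, and difficult brains will spend longer in the beam. If T3 changes the size or toughness of the head, exposure could even differ by treatment. Coding the stacks and blocking by clutch would not correct that, and your unconverted controls could reveal the problem without recovering the counts.

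The other steps worry me less. Two hours of fixation should preserve enough native fluorescence, and imaging every batch the next day keeps storage comparable. The original red protein should persist well over two days in neurons that no longer divide, while your freshly converted controls will show whether the initial conversion reached the hypothalamus. Older neurons will keep making green Kaede, but counting them as red-containing already allows for that. Dissection itself is reasonable, since it gives you a clear optical path to a deep structure.

So yes, prepare the brains this way, but change the lighting first, which I am fairly sure is worth the small effort. Work under amber or red light, with a filter on the dissecting lamp that blocks wavelengths below about 500 nm, and keep the samples covered whenever you are not handling them, from fixation through to imaging. Also take your unconverted controls through the whole session and dissect them last, so that their lack of red signal shows the protection was enough.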